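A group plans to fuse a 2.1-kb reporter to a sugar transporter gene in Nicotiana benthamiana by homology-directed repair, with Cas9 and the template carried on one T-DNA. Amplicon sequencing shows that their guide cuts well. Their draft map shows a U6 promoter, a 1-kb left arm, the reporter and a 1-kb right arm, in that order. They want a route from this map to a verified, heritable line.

Knock-in signal can depend on where a donor's promoter sits, so U6 may give nothing at one end and a severalfold gain at the other.

**1. How should they choose the donor?**

Testing only the draft could hide the whole benefit. They should build three matched versions: promoterless, U6 outside the left arm reading forward, and U6 outside the right arm reading backward. Guide sites must flank each whole module to release it from the T-DNA.

Using an intron-containing, in-frame reporter and identical nuclease and guides, they infiltrate leaves in at least three independent experiments. After two days, they divide each activity by the promoterless activity and advance the best donor. If screening is impossible, they should take the right-end reverse design.

**2. What if the draft shows no gain, and what else could help?**

That result applies only to its position and orientation. It does not justify abandoning U6, since opening the duplex may not require a complete transcript, and retreating to a promoterless donor may yield no lines. Evidence on placement is slim, with position and orientation still confounded. Crediting transcription for any gain would require an inactive-promoter control.

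They can also consider staggered-cutting vCas9 and tethering. To tether, they flank the donor with piggyBac terminal repeats and fuse integration-defective piggyBac transposase to the Cas9 C-terminus, since an N-terminal fusion impairs cutting. Each addition may roughly triple transient signal, but the gains do not multiply.

**3. How do they recover and verify a line?**

For a 95% chance of at least one event at frequency p, they regenerate ln(0.05)/ln(1−p) plants. Assuming 3% for the right-end donor alone gives about 100 plants, while assuming 9% with all three features gives 32. These frequencies are rough planning values. They then sequence both junctions from outside the arms, confirm full-length insertion, and check segregation in progeny.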